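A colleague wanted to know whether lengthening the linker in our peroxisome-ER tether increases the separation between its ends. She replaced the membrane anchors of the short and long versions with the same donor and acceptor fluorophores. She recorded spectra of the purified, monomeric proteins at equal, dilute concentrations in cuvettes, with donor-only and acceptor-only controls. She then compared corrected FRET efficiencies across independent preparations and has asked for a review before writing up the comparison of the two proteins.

Her approach is sound. Equal amounts of two tethers become misleading inside cells, where the linker can affect both recruitment to peroxisomes and where those organelles settle. In a calcium uptake experiment, I would also request ACBD5-depleted and intact conditions, since native tethering can disguise unequal rescue.

These measurements were made on purified monomers in solution. No organelles or native contacts contribute to the signal, so those controls have nothing to address.

She should keep her existing analysis. After subtracting buffer background and checking spectral overlap with the single-label controls, efficiency is E = 1 − F(DA)/F(D), where F(DA) and F(D) are donor intensities with and without acceptor at equal donor concentration. The usual check for comparable acceptor labeling applies. She should calculate one efficiency per preparation and report the difference between constructs with a confidence interval.

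Lower efficiency for the long version would support greater end separation in solution, assuming similar rotational freedom of the fluorophores. The write-up can go ahead on that basis.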